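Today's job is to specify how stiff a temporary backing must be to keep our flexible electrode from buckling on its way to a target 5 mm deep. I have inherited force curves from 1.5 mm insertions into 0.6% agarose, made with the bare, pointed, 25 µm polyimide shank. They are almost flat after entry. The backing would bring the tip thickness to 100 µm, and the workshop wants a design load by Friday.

I cannot simply extend those flat curves. Thickening the tip could turn a straight crack into cones that compress the gel, making force climb tens of times faster. Friction could also multiply the load at depth, even with a sharp point. I will drive backed prototypes the full 5 mm, film their cracks with DiI, and measure withdrawal force to check friction. The largest force, plus generous margin, sets a provisional load. Labs disagree on these effects, so our own test decides, and the modes remain unconfirmed in living brain.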